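Fluorescent clumps that stall at a handful of cells are about all the label you recover when you electroporate a marker from an adult mouse's brain ventricle and culture the tissue. The large spheres made by stem cells stay dark, probably because delivery favours cells at the ventricular surface.

In freshly injured mouse hearts, a reporter for activated fibroblasts likewise leaves most of its intended cells dark, probably because it switches on late. They contaminate the comparison group and blur differences. One tool seems limited by place and the other by time, but neither covers the population it is supposed to.

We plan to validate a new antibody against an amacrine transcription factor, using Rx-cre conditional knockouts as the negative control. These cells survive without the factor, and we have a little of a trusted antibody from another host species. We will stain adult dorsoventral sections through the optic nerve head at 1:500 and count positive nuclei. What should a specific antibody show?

A blank control requires Cre to have reached every cell. Any that it missed are the counterparts of the dark spheres and fibroblasts, except that here they light up, because they retain the protein. Expect some positive nuclei, which could get a good antibody rejected as nonspecific.

Waiting helps with the heart reporter, but our gap is spatial. Rx-cre can give complete deletion nasally and mosaic deletion elsewhere, and the dorsoventral plane misses the nasal region. Support for this pattern is qualitative and narrow, so follow our own map if it differs.

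1. Mark each eye before enucleation and log its side.
2. Map deletion in oriented wholemounts with the trusted antibody.
3. Cut nasotemporal sections through or near the nerve head.
4. Score nasal fields separately, against matched controls. Specific staining should vanish where deletion is complete.
5. Co-stain remaining positive nuclei with the trusted antibody. Double-positive cells escaped deletion and should not count against the new one.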